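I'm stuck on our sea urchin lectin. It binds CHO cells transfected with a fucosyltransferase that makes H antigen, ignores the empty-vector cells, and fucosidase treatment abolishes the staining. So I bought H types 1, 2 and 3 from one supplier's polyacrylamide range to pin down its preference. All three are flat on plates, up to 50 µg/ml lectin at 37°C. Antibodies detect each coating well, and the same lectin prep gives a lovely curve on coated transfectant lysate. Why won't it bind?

My best bet is presentation, which all three conjugates share. A glycan can look negative on polyacrylamide yet bind on albumin. Your lectin may need more of the underlying chain, or different spacing, than a small sugar on a short linker offers. Antibody staining only proves the sugar is there.

Try extended versions of all three on albumin, starting with type 2, which CHO cells mainly make. Coat at 10 µg/ml beside the polyacrylamide set, with lysate and both plain carriers as controls. Compare H types only within one carrier.

Meanwhile, repeat your plate at 4°C with cold washes, since 37°C could erase weak binding while sparing stronger binding to lysate. Precomplexing the lectin with its detection reagent also helps.

The quickest check is competition on lysate with 1 to 20 mM 2'-fucosyllactose versus lactose. Selective inhibition means a small H epitope suffices, implicating linker or avidity. If everything stays flat, treat the preference as unresolved and send the lectin for a glycan array.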